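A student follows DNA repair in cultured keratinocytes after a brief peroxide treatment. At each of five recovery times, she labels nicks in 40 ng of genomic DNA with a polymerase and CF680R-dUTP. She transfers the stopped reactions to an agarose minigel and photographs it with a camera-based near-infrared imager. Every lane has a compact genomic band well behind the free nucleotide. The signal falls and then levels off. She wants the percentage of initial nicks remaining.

Question 1. The usual approach divides each band's intensity by the starting intensity, but this can exaggerate the damage remaining. Why?

Answer. The nucleotide stock contributes fluorescent impurities that share the genomic band's position. A camera records them just as a scanner does. Adding this background to both numerator and denominator pushes the ratio toward one, so some of the plateau may be unrelated to nicks.

Question 2. What should she change?

Answer. She should repeat the labeling and purify every stopped reaction on a P30 gel-filtration spin column, loading the DNA that flows through. She should then subtract the purified no-polymerase signal, divide by the DNA mass measured after purification, and express each time point as a percentage of the first. Calibrating against free dye would be no substitute.

Question 3. How can she tell whether it worked?

Answer. There is no established figure for this background, so she must measure it. She should compare purified and unpurified portions of no-DNA and no-polymerase reactions containing the full dye concentration. The purified portions should show almost nothing at the genomic position. Appreciable signal there calls for another round of purification.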